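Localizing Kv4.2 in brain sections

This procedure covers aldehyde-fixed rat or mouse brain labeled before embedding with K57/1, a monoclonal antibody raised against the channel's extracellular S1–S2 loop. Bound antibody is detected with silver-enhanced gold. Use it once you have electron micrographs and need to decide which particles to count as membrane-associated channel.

1. Expect particles on the cytoplasmic side. K57/1 labels there in this preparation despite its extracellular immunogen, so counting only outside would discard most of the signal.
2. Score both sides of cleanly cross-sectioned membranes first. The evidence is qualitative and limited to this antibody, so each antibody and preparation needs checking.
3. Process knockout tissue and a Kv4.2 C-terminal antibody in parallel. Inner labeling that vanishes in the knockout and matches the second antibody should be accepted as specific.
4. Set the counting zone on the observed side, because the immunogen supplies only a prediction.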